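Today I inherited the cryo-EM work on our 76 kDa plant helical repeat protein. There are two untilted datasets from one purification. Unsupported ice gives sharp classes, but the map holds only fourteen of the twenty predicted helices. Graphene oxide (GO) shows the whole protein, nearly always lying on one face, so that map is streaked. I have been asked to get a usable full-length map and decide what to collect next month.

My first thought is to tilt the GO grids, but that costs signal I can hardly spare. The short map only tells me about the majority. Whole molecules in other orientations could be hidden behind those sharp classes.

So I need a marker for completeness, which I can get by processing GO separately and comparing matching views. Then comes the important part. I will restore the entire unsupported stack, rejects included, remove the big classes of partial molecules, and rerun 2D classification with more classes until no new complete views appear. Even tiny classes stay if they show secondary structure and the missing end. I won't leave this to 3D classification, which may sort them less accurately.

If their angles complement GO, I will merge the intact sets, remove duplicates and refine, checking directional resolution and all twenty helices. If they are useful but few, next month goes to more untilted, unsupported ice.

The evidence comes from one protein, so I must count my own intact fraction. Should no new views emerge, I will try a small collection at 30–35°.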